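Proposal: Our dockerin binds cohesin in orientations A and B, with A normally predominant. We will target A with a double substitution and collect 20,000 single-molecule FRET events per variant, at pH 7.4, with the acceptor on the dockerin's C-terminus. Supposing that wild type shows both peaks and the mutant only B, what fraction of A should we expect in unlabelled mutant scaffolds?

Review: Undersampling is the obvious worry, but 20,000 events would hardly miss a substantial population. More troubling is that the measured protein has two changes and the scaffold protein one. An attachment can obstruct one option while leaving another intact. In leaves, a tagged protein pair can light up plastids yet go undetected at mitochondria, possibly because the tag masks a delivery signal. Your A could be that missing compartment, making the mutation look much too effective.

Expect anything from almost no A to nearly the wild-type share. A terminal dye can penalize A alone, leaving its peak visible in wild type but extinguishing it in a mild mutant. A could therefore still dominate your scaffolds. Please measure labelled and unlabelled mutant side by side by single-molecule pulling, having confirmed that the orientations differ mechanically, and quote the unlabelled value.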